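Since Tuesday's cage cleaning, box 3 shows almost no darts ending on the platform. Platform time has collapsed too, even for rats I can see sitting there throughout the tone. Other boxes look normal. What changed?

My best bet is that the platform or camera moved during cleaning, so the software's platform zone no longer covers the real platform. That would erase both platform time and darts ending there.

Overlay the zone and tracked position on box 3 videos from before and after Tuesday.

1. If the rat is tracked correctly but sits outside the zone, restore the platform's position or redraw the zone. Recalibrate distance if the camera moved.
2. If the tracked point vanishes or jumps while the rat sits there, clean the lens and walls, remove any glare and retake the background image.

Then reanalyze every box 3 session since Tuesday, checking a few tones by eye and hand scoring any that won't track. Mark the platform and camera positions before the next cleaning.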